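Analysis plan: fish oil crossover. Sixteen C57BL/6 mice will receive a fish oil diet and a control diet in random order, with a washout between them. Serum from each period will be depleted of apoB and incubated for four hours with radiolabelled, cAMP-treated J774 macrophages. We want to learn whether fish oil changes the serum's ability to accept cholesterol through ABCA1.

The conventional analysis treats total efflux as ABCA1 efflux, a habit from human serum that can overstate this pathway severalfold in mice. We will plan for only about 1 percentage point (range 0-2) of a 10-12% total to depend on ABCA1. Using each mouse as its own control does not remove the other routes, which diet could also change.

Every serum will therefore go onto cells pretreated for 16-18 hours with and without 0.3 mM cpt-cAMP, at least in triplicate. Percent efflux is 100 × medium counts / (medium + cell counts), less the matching serum-free blank. Our endpoint is treated minus untreated efflux, with negative values retained and both totals reported. Lipid-free apoA-I, whose efflux should rise severalfold, will confirm induction.

Diets will be compared within animals, allowing for period. Because even halving the ABCA1 component would move it only about half a point, a pilot will determine whether sixteen mice suffice. The expected range rests on limited evidence, so our pilot values will replace it.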